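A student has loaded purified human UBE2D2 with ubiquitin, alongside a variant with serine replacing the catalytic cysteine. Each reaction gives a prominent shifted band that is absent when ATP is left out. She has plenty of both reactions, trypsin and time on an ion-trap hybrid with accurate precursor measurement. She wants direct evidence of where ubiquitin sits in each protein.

A site spectrum arises when trypsin trims ubiquitin to two glycines that remain on the acceptor residue. These add 114.0429 Da, so a peptide of mass M appears at m/z = (M + 114.0429 + 1.00728z)/z. They also add an amine, so include charges three and four.

Hydrolysis removes some remnants, but the survivors keep that mass. Starting with plenty, she can thus expect both cysteine and serine sites, even after boiling and overnight in-gel digestion. Writing off the thioester would confuse partial loss with total loss.

She should exclude DTT, which cleaves thioesters, and iodoacetamide, which can mimic diglycine. She then digests both bands and searches cysteine, serine, threonine and lysine. A hit needs an accurate precursor, fragments excluding neighbouring serines, and absence without ATP.

Her pair also tests the workflow, which matters because recovery is unmeasured and intensity cannot give occupancy. Heat and hours at pH 8 still strip esters. Scarcer conjugates therefore call for room-temperature SDS, and a missing site may justify a short pH 5 digest, tried on this pair first.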